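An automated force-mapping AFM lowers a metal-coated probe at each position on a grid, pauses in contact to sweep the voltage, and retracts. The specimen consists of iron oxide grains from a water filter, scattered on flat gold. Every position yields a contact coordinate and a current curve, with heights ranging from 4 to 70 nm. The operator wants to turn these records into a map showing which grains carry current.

Start with what the amplifier receives. Current can pass through the grain or reach the gold by other routes. Treating these paths as roughly parallel gives the slope near zero bias:

G(measured) ≈ G(grain) + G(leak, h).

Here h is the probe's height above the gold. One sweep cannot separate the two terms. If leakage were only tunnelling, the second would vanish beyond a nanometre or two, and every responding grain could be marked conductive. However, it can persist to about 20 nm, through an uncertain mechanism. Drying does not exclude it, and repetition may simply reproduce it. Findings differ across laboratories, with some instruments passing almost nothing through a few nanometres, so the term must be measured locally.

For an insulator, G(grain) is negligible, which exposes the leakage. A conductor shows that real conduction remains detectable at the same height. The procedure follows from these two facts.

1. Prepare vaterite and gold particles spanning the grains' heights, with identical substrate, probe type and settings. Vacuum-dry everything overnight and keep the measuring atmosphere dry.
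2. Collect about 100 sweeps on bare gold to find the measurement ceiling.
3. Locate particles without contact and retract between points. Calculate h = z(contact) − z(substrate) for every sweep, since diameter can greatly overstate the gap.
4. Fit G = dI/dV around zero and plot G against h for grains and references.
5. Find the height beyond which vaterite reads as noise while gold stays high. Classify only positions above it. If tall vaterite still passes current, suspect water or contamination.
6. Label current at lower positions as indistinguishable from leakage, and seek thicker, continuous oxide in the topography. Loose piles can read falsely insulating because their contacts are poor.

The resulting map is qualitative and gives neither conductivity nor carrier identity. Conducting thick pieces support, but cannot prove, conduction in the smallest grains.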